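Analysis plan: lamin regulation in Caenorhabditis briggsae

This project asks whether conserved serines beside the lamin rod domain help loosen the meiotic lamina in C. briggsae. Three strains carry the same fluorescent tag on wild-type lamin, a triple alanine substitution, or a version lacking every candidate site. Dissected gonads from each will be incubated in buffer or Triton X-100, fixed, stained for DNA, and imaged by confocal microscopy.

The primary outcome will be lamin redistribution in buffer-only gonads. Detergent sensitivity alone could misclassify the triple mutant, because its remaining sites might permit extraction without supporting normal inward movement.

We will measure mean intensities in single equatorial sections, exposed to lift the nuclear interior above background. Each nucleus yields Q = (rim − background)/(interior − background). Each gonad yields one replicate, D, defined as its average transition-zone Q divided by its average mitotic Q. We will estimate between-strain differences in D with confidence intervals.

Support for this measure comes from only a few C. elegans mutants. A pilot will therefore check that wild-type D falls below 1 in this species and supply the variance for choosing sample size. No fixed cutoff will apply.

The companion outcome will be meiotic rim intensity after Triton, as a percentage of mitotic rim intensity. The all-site mutant is the intended resistant control.

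Elevated D with resistance will indicate strong impairment, and elevated D alone will indicate a partial contribution. If neither changes, we will report no detectable effect.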